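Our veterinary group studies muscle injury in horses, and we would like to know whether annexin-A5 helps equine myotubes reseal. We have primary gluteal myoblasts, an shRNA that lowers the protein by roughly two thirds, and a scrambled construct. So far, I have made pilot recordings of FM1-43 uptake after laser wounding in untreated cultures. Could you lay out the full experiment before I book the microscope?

A few minutes of dye entry often cannot tell you whether a partly depleted myotube has resealed. Perhaps half the traces may rise slowly or plateau very high, probably because cells retain different amounts of protein. Forcing a cutoff hides that uncertainty, so build your experiment around which cells remain an hour later.

1. Test fusion first, since annexin knockdown can block it. If it does, add the shRNA about eight hours after starting differentiation. Measure depletion in myotubes by immunofluorescence, as a western blot includes unfused myoblasts.
2. Use gridded glass dishes. Photograph every field, write down its code, and number the targets plus several neighbors that you will leave unwounded.
3. Wound the targets in succession in 2 mM calcium, hitting about one square micrometer at a dose most controls survive.
4. Image FM1-43 every one to two seconds for a few minutes. Expect controls to level off at around 80 seconds. Using boundaries from your own controls with and without calcium, label low plateaus repaired, large continuing rises unrepaired, and everything else undetermined.
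5. Rephotograph each field one hour after wounding and mark every numbered cell attached or missing, regardless of its trace. This step matters most, and missing cells must stay in the count.
6. Calculate loss as missing wounded cells divided by all wounded cells. Compare knockdown with scrambled, aiming for about 100 cells per condition across five independent experiments, and show the three dye categories too.
7. Confirm specificity with a second shRNA or a rescue.

Experience elsewhere is mixed, and detachment only stands in for death, so validate it in your horse cells. Check that unwounded neighbors persist in both groups, apply a viability dye, and see whether unrepaired traces predict disappearance. The endpoint is unsuitable if knockdown weakens adhesion or dead cells stay stuck, and it will miss slow but successful repair.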